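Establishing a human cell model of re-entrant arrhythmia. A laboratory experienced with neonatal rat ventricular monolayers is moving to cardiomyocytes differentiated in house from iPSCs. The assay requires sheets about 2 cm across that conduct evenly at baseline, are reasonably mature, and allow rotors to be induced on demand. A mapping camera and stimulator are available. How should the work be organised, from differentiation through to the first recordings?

Establish uniform conduction first, then tackle induction. Human sheets have longer action potentials than rat, so the main difficulty is fitting a rotor within 2 cm. Allow three to four months.

1. Differentiate one reliable line by Wnt modulation, titrating CHIR99021 (about 6 to 12 µM). Aim for over 90% cTnT-positive cells, using brief lactate selection if needed, and bank batches.
2. Replate on a fixed day between 12 and 18 on Matrigel or fibronectin at roughly 250,000 cells/cm², or 0.8 million per sheet. Unpurified cultures replated after about day 20 can reconnect poorly, causing wave breaks at baseline. The cutoff is approximate and purified cells often tolerate later plating, so compare early and late replating in your line. Try coated PDMS if sheets peel.
3. Mature on that same substrate for three to four weeks in fatty acid medium or with T3 and dexamethasone.
4. Map at 37°C with FluoVolt, adding 5 to 10 µM blebbistatin for motion. Calcium dyes are brighter for initial trials. Accept sheets with smooth wavefronts, 1:1 capture and velocities around 20 cm/s or more.
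5. Pace from a point, shortening the cycle length from 1,000 ms until capture fails, then try bursts or cross-field S1S2. Confirm rotors by phase mapping.

Estimate wavelength (velocity times refractory period) during fast pacing. At 15 cm/s and 200 ms it is 3 cm, so rotors may drift off the edge. If so, shorten refractoriness with pinacidil, enlarge the sheet, or add a central obstacle if anchored re-entry suits the question. Confirm inducibility across three differentiations.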